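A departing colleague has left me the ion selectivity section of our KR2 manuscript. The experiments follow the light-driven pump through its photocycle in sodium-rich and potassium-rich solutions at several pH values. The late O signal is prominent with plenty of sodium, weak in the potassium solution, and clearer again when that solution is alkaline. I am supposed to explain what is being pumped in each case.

The standard reading treats potassium as filler and divides the remaining activity between stray sodium and protons. That inflates both, because potassium is itself a weak KR2 substrate and can produce a small O signal at around 100 mM.

Before writing, I need three buffers of equal pH and ionic strength: 110 mM sodium, 1 mM sodium with potassium, and 1 mM sodium with the non-transported cation N-methyl-D-glucamine. The last should show hardly any O at neutral pH. The gap between the two low-sodium samples is what I can ascribe to potassium.

The alkaline traces need separate care. Residual sodium may contribute there, and raising pH can restore O while scarcely altering current kinetics. One proposal is that sodium-free O resembles the dark state and cancels in difference spectra. I therefore cannot equate more O with more transport, or absent O with proton pumping.

Not every lab sees the same behaviour. I will titrate potassium at fixed sodium and record currents with matching intracellular solutions before committing to an interpretation.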